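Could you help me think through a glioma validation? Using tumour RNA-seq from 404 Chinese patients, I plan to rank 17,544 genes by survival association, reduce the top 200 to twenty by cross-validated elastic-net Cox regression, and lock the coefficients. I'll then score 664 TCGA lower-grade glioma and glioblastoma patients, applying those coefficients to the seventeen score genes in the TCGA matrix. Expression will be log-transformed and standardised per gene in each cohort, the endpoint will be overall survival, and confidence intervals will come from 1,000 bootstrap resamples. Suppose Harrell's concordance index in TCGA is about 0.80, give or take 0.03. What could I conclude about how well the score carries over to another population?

The score you are testing has seventeen of the twenty genes, so it differs slightly from the one you trained. Because expression is standardised, omitting three terms amounts to giving every patient the cohort mean for those genes. To alter concordance much, they would have to carry substantial weight and information that the others lack. That is unlikely here, since strongly prognostic glioma genes tend to be highly correlated, and elastic net spreads weight across correlated predictors.

The direction matters too. The genes were lost through availability, without reference to TCGA outcomes, and losing useful predictors would usually lower concordance. It is not a plausible way to manufacture a value of 0.80. With the coefficients locked beforehand, any optimism from screening 17,544 genes also stays in the training cohort.

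You could therefore conclude that the score's discrimination carries over well to an independent, largely non-Chinese population. In about four of five comparable patient pairs, the one with the higher score dies first, and even the lower end of your interval, about 0.77, is strong for a survival model. That figure describes risk ranking across lower-grade glioma and glioblastoma together, including the differences associated with grade and IDH status. Report it as a successful external validation of the seventeen-gene version, naming the three omitted genes and stating that nothing was refitted.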